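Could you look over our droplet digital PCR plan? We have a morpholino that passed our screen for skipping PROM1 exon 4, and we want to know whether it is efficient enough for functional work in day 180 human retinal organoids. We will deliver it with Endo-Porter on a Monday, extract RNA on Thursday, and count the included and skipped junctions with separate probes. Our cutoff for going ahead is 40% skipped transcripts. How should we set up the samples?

A Thursday harvest could fail an oligo that would pass your cutoff a few weeks later. Skipping of this exon builds over four weeks in organoids of this age, and droplet counting, however precise, only reports what has accumulated so far. Adding more oligo to reach the cutoff sooner is risky, as toxicity increases from 25 µM upward.

Give 10 µM morpholino with 6 µM Endo-Porter once a week for four weeks. Treat age-matched organoids with control morpholino on the same days. Keep untreated wells too, and compare lactate dehydrogenase release against them, since the safety of repeated doses at this age is not established. Don't substitute one dose and a washout, because the rise may depend on oligo remaining in the medium.

For each replicate, divide the skipped-junction concentration by the sum of both junction concentrations. A little over half is a reasonable expectation with weekly dosing, although that rests on one oligo in one cell line. Apply your 40% cutoff to the week 4 samples.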